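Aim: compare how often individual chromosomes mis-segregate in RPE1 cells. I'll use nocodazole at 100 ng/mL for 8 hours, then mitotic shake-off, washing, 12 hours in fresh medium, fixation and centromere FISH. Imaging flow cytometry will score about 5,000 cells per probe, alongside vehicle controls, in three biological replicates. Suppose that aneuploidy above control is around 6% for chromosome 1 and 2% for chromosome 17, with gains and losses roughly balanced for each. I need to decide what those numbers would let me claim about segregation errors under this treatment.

Provided the difference holds across the three replicates, I could claim that chromosome 1 mis-segregates about three times as often as chromosome 17 in RPE1 cells after nocodazole arrest and washout. Errors under this treatment would therefore be unevenly distributed among chromosomes.

The counts are ample. Excesses of 6% and 2% correspond to roughly 300 and 100 cells per 5,000, so counting error is small beside the difference. I'll base the confidence interval on the biological replicates.

Probe performance is the obvious alternative explanation, since weak hybridisation or overlapping spots can mimic aneuploidy. Those faults mainly produce apparent losses, however, and subtracting the vehicle control accounts for each probe's background. Balanced gains and losses are what I would expect when a chromatid enters the wrong daughter, leaving one cell with three copies and the other with one.

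The timing also supports reading these frequencies as segregation errors. Shake-off collects the arrested mitotic cells, and 12 hours allows them to finish that division but is too short for another. There is little opportunity for differences in daughter-cell fitness to reshape the proportions.

I'll report excess aneuploidy of about 6% versus 2% as evidence of chromosome-biased mis-segregation after nocodazole washout, keeping the claim specific to this treatment and these two chromosomes.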